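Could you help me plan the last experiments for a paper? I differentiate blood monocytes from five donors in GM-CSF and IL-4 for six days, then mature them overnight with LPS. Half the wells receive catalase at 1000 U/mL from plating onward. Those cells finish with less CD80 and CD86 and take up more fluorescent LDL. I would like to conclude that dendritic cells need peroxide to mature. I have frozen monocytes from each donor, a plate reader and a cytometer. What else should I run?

Cells adjust their oxidant production over days, so peroxide can fall in the medium while the oxidant signal inside them rises. In cultures like yours, the medium may lose about a third while the cells become roughly half again as bright. Your phenotype could therefore reflect more intracellular oxidant. Steps 2 and 3 matter most.

1. Confirm scavenging by assaying supernatants with Amplex UltraRed and peroxidase.
2. Stain cells from the same wells with CellROX. Using median fluorescence, calculate (treated stained − treated unstained)/(untreated stained − untreated unstained) for each donor. A ratio above one does not mean the catalase failed. Include an early sample, because LDL uptake can shift within a day.
3. Grow cells with and without catalase, giving each arm vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Titrate around 10 µM DPI and 20 nM MitoQ for a lower oxidant signal with preserved viability. If CD86 recovers and LDL uptake falls back, increased intracellular oxidants are implicated. If the compounds mimic or deepen catalase's effect, your oxidant-loss explanation gains support.
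4. Look for feedback by blocking LDL uptake, then remeasuring CellROX and CD80/CD86. Titrate antibodies against LRP1 or the LDL receptor in both arms, since 10–15 µg/mL can lower these markers in control cells.
5. Repeat with glutathione peroxidase, whose effect may be weaker. Include inactivated catalase, and test your stock for endotoxin.

The evidence for this rise is limited, and compensation for outward peroxide loss is only a hypothesis, so let your own measurements decide. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins. If the cells brighten, report an increased intracellular oxidant signal without naming the oxidant or its source.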